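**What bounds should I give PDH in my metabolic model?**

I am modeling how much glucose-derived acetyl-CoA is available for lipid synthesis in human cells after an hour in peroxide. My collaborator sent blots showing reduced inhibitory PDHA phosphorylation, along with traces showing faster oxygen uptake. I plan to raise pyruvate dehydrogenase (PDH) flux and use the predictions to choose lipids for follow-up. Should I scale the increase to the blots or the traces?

**Best answer:** Either choice would probably push your model in the wrong direction. Peroxide can shut down part of PDH activity by reversibly oxidizing DLAT at Cys488, Cys586 and Cys618, even as PDHA loses its inhibitory phosphate. Meanwhile, glutamine can drive oxygen uptake upward. You would probably overestimate the acetyl-CoA supply and carry that error into your lipid predictions.

Ask your collaborator for three things, keeping cell density and treatment time constant:

1. Obtain direct PDH activity, normalized to protein, from mitochondria prepared with phosphatase inhibitors. Avoid reductants that could undo the oxidation. Scale enzyme capacity by treated activity divided by control activity.
2. Obtain the ratio of labeled citrate to labeled pyruvate after a five to ten minute carbon-13 glucose pulse. Use it as a relative check on modeled flux.
3. Obtain respiration with and without glutaminase inhibition before assigning the oxygen to a fuel.

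Until then, make reduced PDH capacity your provisional case and run an unchanged case alongside it. Labs have had mixed results, so verify the inhibition in these cells before choosing lipids.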